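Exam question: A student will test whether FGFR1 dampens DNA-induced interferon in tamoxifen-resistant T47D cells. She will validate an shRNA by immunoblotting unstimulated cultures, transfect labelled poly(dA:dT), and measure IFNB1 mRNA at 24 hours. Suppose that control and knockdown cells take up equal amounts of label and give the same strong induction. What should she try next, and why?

Model answer: Uneven delivery is the usual worry, but equal uptake of label argues against it.

The weaker link is that the manipulation is validated in one state of the cell and tested in another. A challenge may change the very quantity that the experimenter believes is fixed. If it pushes that quantity back to normal, the experiment drifts toward comparing control with control.

Here the blot describes FGFR1 before the cells meet DNA. Recovery afterwards would bias the IFNB1 comparison toward no effect, and moving on to another candidate could mean abandoning a true regulator.

Poly(dA:dT) is able to restore a hairpin-silenced transcript, even completely, in 24 hours. Control cells may show no change, so testing them alone gives no warning. The evidence is narrow, covers only mRNA, and doesn't identify a cause.

She should therefore measure FGFR1 in the harvested RNA from four groups: each line, mock-treated and stimulated. With ΔCq as FGFR1 Cq minus reference Cq, the fraction remaining under each treatment is R = 2^−(ΔCq_knockdown − ΔCq_control). A rise from 0.2 to 0.9 would mean that 80% knockdown had dwindled to 10%.

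She should also blot across the stimulation. If protein stays depleted throughout, she can turn to saturation, bypass, redundancy or a true lack of effect. If the target recovers, her null is inconclusive, and the next experiment should use a knockout or acute inhibitor, neither of which relies on RNA interference.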